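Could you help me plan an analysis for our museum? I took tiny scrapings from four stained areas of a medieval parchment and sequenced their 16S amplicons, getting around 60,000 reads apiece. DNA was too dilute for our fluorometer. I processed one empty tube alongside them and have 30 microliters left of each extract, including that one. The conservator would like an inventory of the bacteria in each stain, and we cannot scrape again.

Spend some of the empty-tube extract first. Your single blank reaction reveals only part of the background, because most reagent species supply a copy or less per PCR and turn up by luck. Crossing off its species would leave other contaminants in your inventory.

Divide that extract among five PCRs and sequence them separately. Dividing finished product would conceal the randomness. Look for a contaminant that dominates across all five, and meanwhile measure each scraping's load by 16S qPCR.

If the blanks share a dominant contaminant, discard clusters with fewer than about 50 reads and note the top five contaminants in each blank. For each stain, find which noted organism has the largest share of that stain's reads. This share, C, drives the main decision:

- Anything exceeding C enters the inventory, even if faintly present in a blank.
- Anything between one fifth of C and C enters as "likely", but only if every blank lacks it. Keep that label, since chance contaminants occasionally come close to C.
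- Anything smaller stays out, however well it suits parchment.

Thus, if C were 20%, your boundaries would be 4% and 20%.

One fifth is not well established across laboratories. Divide each taxon's abundance in your blank replicates by that replicate's leader, and move the cutoff to where one-off taxa start piling up. Test it on a diluted mock community with unequal proportions, and repeat if you change reagent lots.

If a stain contains no dominant contaminant, accept its taxa only if qPCR shows substantial load. If load is low and there is no consistent reference, amplify several aliquots separately and believe only recurring taxa that the controls do not account for.

Tell the conservator that scarce residents may be missed and that a resident matching a dominant contaminant cannot be resolved. Bacteria introduced during scraping or carried between tubes could still pass.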